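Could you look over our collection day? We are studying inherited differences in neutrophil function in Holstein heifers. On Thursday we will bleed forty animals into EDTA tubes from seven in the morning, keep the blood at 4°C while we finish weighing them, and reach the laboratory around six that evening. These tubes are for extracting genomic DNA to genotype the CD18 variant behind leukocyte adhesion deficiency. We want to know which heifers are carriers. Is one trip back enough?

The usual approach is to chill the blood and process it that evening, and its flaw is that neutrophils begin dying within hours despite the cold. When you need live cells for viability, phagocytosis or oxidative burst, isolation should start within three hours of bleeding.

Your tubes are for genotyping, however. That needs no living cells, and genomic DNA keeps well for days in refrigerated EDTA blood. Make the single trip. Mix and label the tubes, keep them cold, extract that evening or the next day, and genotype with your usual controls.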